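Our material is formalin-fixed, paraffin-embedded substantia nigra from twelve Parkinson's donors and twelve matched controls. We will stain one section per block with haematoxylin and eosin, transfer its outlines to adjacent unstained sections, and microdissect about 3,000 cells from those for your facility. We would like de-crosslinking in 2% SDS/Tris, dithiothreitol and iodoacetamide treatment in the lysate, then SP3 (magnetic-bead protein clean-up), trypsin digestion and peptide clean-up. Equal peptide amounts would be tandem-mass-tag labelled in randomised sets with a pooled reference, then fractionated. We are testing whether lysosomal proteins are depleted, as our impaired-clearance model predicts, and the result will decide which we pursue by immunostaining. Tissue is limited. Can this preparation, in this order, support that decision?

I need a lower lysosomal signal to mean less protein in comparable cells, so I start with what gets cut. The stain never touches the collected sections, but transferred outlines locate a region more reliably than individual cells. Parkinson's nigra has lost many dopamine neurons and is relatively richer in glia. Collecting whatever lies inside an outline could therefore shift lysosomal proteins in either direction through cell composition alone, and equal peptide loading would not correct that. The request doesn't specify cell type. Fortunately, neuromelanin makes the relevant neurons visible without staining.

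Is there enough material? A neuronal profile 30 micrometres across and, say, 10 thick holds roughly a nanogram of protein. I'd expect a few micrograms per donor before losses, which is workable with multiplexing.

Next the protein has to leave the fixed tissue. Heating in SDS/Tris should release both membrane and soluble proteins. However, neuromelanin sits in lysosome-related organelles, and Lewy bodies can trap lysosomal material. Some of my targets may remain in particles, and a clearing spin could discard them unequally between groups, mimicking depletion. No spin is listed, and SP3 doesn't need one.

Dithiothreitol followed by iodoacetamide works in this lysate. SDS would impair trypsin, and Tris would consume the tags, but SP3 removes both along with the spent reagents, and peptide clean-up provides a second barrier before labelling. The order is right. Residual formaldehyde modifications will cost some peptides, though each is compared with itself across donors. Randomised sets and the pooled reference handle batch differences, while fractionation reduces ratio compression.

I expect this preparation to support choosing immunostaining candidates, as a comparison of surviving neurons. I'd run it in the stated order with two precautions: collect only individually visible pigmented neurons in both groups, and carry the whole, uncleared lysate through SP3 into digestion.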